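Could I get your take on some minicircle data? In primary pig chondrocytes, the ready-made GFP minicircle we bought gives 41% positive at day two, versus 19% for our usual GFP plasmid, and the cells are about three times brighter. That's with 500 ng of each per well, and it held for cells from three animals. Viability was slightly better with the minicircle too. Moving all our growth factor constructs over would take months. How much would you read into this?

I'd believe that this minicircle outperforms your plasmid, since it held across three animals, but I wouldn't move everything over yet. The comparison doesn't show that the minicircle format is responsible, and there are three cheaper explanations.

- You probably delivered more copies. Minicircles are often half to a third the size of a conventional plasmid, so 500 ng contains two to three times as many molecules. That could explain much of the brightness and lift dim cells over your positive gate.
- The expression cassettes may differ. A different promoter, intron, polyadenylation signal or GFP variant can give a threefold change, so compare the maps first.
- The commercial DNA may be cleaner. Less endotoxin and more supercoiled DNA could improve both expression and viability, and homemade minicircles might not match it.

I'd run one more comparison using a full-size plasmid with the identical cassette, ideally the supplier's parental plasmid, prepared endotoxin-free. Test it at 500 ng against the minicircle at both equal mass and equal copy number, topping up to 500 ng with noncoding DNA and keeping the reagent constant. Include a fresh prep of your usual plasmid. Use three animals again, and measure percent positive, median intensity and viability on days 2, 7 and 14. Longer expression is a major reason to use minicircles, and day two can't show that.

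If the parental plasmid does about as well, borrow its cassette, and if your fresh prep catches up, just change your purification. If the minicircle wins only at equal mass, that's still useful when toxicity limits your DNA dose, though a smaller conventional backbone may get you partway. If it also wins at equal copy number or lasts longer, the case is much stronger.

Even then, convert just one growth factor first and measure secreted protein by ELISA, along with matrix production. That will show whether the gain matters biologically and whether you can make enough clean minicircle for routine work.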